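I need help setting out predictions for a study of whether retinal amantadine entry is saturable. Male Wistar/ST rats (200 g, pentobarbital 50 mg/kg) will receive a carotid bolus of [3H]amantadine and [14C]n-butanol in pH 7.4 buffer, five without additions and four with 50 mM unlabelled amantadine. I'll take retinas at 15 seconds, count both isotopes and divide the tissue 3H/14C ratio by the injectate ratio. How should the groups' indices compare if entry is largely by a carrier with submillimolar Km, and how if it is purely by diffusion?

Your index measures how much amantadine the retina retains after one pass relative to freely diffusing butanol, so differences in delivery largely cancel. What could lower it without a carrier?

Osmolality is one candidate, since 50 mM amantadine hydrochloride adds roughly 100 mOsm/kg. That is far below the molar-range solutions used to open vascular barriers, exposure lasts only seconds, and any leak would tend to raise the index. It is unlikely to mimic substantial competition. Concentrated amantadine could also reduce tissue binding or lysosomal trapping, but these matter most for longer accumulation. At 15 seconds the signal mainly reflects entry, so I would expect a minor contribution. Just set pH 7.4 after adding the drug, because the diffusible neutral fraction depends on it.

If a submillimolar-Km carrier dominates, 50 mM should nearly saturate it, even after some mixing with blood. The treated index should fall clearly below control, plausibly to half or less as a rough estimate, leaving a floor from diffusion and vascular tracer. If entry is purely diffusive, fractional extraction is independent of concentration and the two indices should be about equal. A marked fall would therefore support saturable entry, although it would not give you the Km.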